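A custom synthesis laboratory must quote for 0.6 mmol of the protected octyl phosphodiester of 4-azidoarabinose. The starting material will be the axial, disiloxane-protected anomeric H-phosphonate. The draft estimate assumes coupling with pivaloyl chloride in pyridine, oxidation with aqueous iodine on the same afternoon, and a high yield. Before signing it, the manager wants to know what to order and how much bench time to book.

Base the quotation on 2,6-lutidine in both stages, a coupling of about a day and a yield of 30–40%.

**1. Why should the draft procedure be replaced?**

It treats pyridine as harmless to the sugar. With this H-phosphonate and octanol, pyridine can finish up bound to the anomeric carbon, so that the diester is accompanied by a major amount of N-glycosyl pyridinium salt. The methyl groups flanking lutidine's nitrogen make it much less nucleophilic. Whether the salt arises during coupling or oxidation is unknown, which is why the order must include lutidine for the iodine solution as well.

**2. What materials and operations should be costed?**

Divide the target by the low end of the typical yield: 0.6 mmol ÷ 0.30 = 2.0 mmol of H-phosphonate.

First, dissolve that sugar and 8.0 mmol of octanol (4 equivalents, 1.04 g) in 48 mL of dry lutidine. Second, add 9.0 mmol of pivaloyl chloride (4.5 equivalents, 1.09 g). Third, stir at room temperature, taking ³¹P NMR samples until the coupling is over. Fourth, cool to 0 °C, add 3.0 mmol of iodine (1.5 equivalents, 0.76 g) in 50:1 lutidine/water and stir for an hour. Finally, work up and purify, expecting roughly 0.6–0.8 mmol of protected diester.

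**3. What schedule and claims belong in the quotation?**

The coupling sometimes runs into a second day, so a single afternoon is inadequate. Describe the route as workable without advertising it as higher yielding, because an advantage over pyridine has not been demonstrated. A customer who wants that comparison should be quoted separately for splitting one batch, completing both stages in each base, and assaying diester before extraction by quantitative ³¹P NMR against an internal standard. For the order as it stands, price 2.0 mmol of starting sugar and book two days for coupling, plus time for oxidation, purification and analysis.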